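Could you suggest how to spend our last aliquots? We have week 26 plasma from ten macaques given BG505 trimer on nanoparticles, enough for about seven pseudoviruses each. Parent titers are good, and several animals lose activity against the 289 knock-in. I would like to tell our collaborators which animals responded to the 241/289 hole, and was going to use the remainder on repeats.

Repeats cannot resolve this, because C3/V4 antibodies also fail against that knock-in. Spend the plasma on the parent, separate 241, 289 and 465 knock-ins, and 339, 392 and 357–360 mutants. Look for ID50 drops exceeding twofold, and interpret them together.

A 241 drop sparing C3/V4 mutants suggests the hole, though fusion-peptide antibodies need excluding by footprint. A 357–360 drop implicates C3 generally. With 339/392 dependence and 241 unaffected, favor C3/V4. With 465 loss and 241/289 tolerated, favor C3/465 cautiously, as T465N may not separate them. Leave 289-only animals unassigned.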